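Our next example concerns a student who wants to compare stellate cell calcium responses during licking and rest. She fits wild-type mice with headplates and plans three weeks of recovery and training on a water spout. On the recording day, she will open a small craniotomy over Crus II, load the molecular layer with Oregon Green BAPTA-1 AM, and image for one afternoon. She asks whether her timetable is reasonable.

Now, when would three weeks be too long? It would be if she had injected AAV-hSyn-D3cpv at the start. Nearby interneurons can then be imaged by days 3–4 but may deteriorate after about day 6, or day 12 with mannitol, so you schedule backward from that limit.

Look at her label, though. It is a synthetic dye, applied on the recording day. Nothing is being expressed in those cells while she trains the mice. She should keep her three weeks, load the dye, allow about an hour for uptake, and record as planned.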